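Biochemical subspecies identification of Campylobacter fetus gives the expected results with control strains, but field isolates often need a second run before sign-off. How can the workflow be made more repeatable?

Standardise the inoculum first. Heavy inocula make venerealis look glycine tolerant, while light or tired ones make subsp. fetus look sensitive. Laboratory adapted controls tend to hide both problems.

1. Subculture a single colony twice on nonselective blood agar and test 48 hour growth.
2. Adjust to McFarland 1 and promptly apply a fixed volume, such as 10 µL, to duplicate glycine plates (say 1.0, 1.1, 1.2 and 1.3%) and the same base without glycine. Venerealis, including biovar intermedius, can tolerate up to 1.1%, so require growth above that to call subsp. fetus.
3. Control the medium, the next likeliest cause, by fixing the base, depth and shelf life. Check each batch with genetically typed strains of both subspecies and a borderline field isolate, ideally intermedius, since the cutoff may differ on your medium.
4. Incubate at 37°C with the same gas system and jar load. If failures cluster by jar, check the seals.
5. Read at three and five days against reference photographs, accepting negatives only when the plain plate grows well.
6. Use one cysteine medium and lead acetate strip method for H2S, since sensitivity varies between methods.

To locate the variation, have two people test five troublesome isolates on two medium batches. Differences between people suggest inoculum or reading, while differences between batches implicate the medium.

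Some strains are inherently borderline, so run nahE and ISCfe1 PCR alongside the first attempt. Sign off concordant results, and refer the rest for sequencing instead of repeating them.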